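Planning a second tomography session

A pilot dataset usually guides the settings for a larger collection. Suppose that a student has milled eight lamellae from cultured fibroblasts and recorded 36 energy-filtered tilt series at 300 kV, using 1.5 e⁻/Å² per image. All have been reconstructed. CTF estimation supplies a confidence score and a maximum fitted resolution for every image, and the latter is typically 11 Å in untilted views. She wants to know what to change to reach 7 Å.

The two outputs respond to different things. The score improves with exposure, but the fitted resolution of untilted views stays nearly constant from roughly 1 to 9 e⁻/Å². It varies instead with local thickness, perhaps because the spread of defocus through a thick lamella blurs the finest Thon rings. Longer exposures would thus give the student greater confidence in much the same 11 Å fit.

She should try thinner milling. To set a target, she takes the image at zero tilt to the lamella from each series and plots its fitted resolution against the thickness measured in that tomogram. The thickness at which the trend crosses 7 Å becomes her specification. A maximum of about 180 nm is a reasonable first choice for averaging, although it is not an established boundary for CTF fitting.

Since a correlation cannot promise the gain, she then measures thickness and fit again on the new lamellae. The weak effect of dose should not be presumed for steep tilts, thin purified specimens or exposures under 1 e⁻/Å².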